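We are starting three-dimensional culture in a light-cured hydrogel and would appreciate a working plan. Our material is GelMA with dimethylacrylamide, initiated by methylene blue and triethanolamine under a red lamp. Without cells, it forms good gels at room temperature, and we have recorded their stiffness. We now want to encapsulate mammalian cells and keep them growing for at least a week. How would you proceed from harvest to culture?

Hold the gels at about 4 °C throughout curing and washing, and warm them only once the dimethylacrylamide (DMA) has been washed out. A short cure can leave most of it unreacted, and cells tolerate it far better cold, probably because they absorb it more slowly. Even a brisk room-temperature cure with warm rinses can cost half the cells or more.

1. Limit DMA to about 2%. Install the lamp in a 4 °C enclosure and cool the moulds and wash medium.
2. Rehearse without cells to find the lowest temperature at which you can still pipette the ink. If you extrude cold, dropping from 4% to 3% GelMA eases the pressure but slows curing.
3. Recalibrate the light, as the reaction runs slower cold. For 4% GelMA, try ten minutes at 625 nm and about 44 mW/cm². A blank must stay intact for an hour at 37 °C to count as crosslinked.
4. Choose one chilling time and stick to it. Some formulations stiffen when cooled before curing, so measure your new gels and any room-temperature controls.
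5. Harvest immediately before each batch, since hours of waiting harm cells even on ice. Dissolve the GelMA warm, cool the ink to your rehearsed temperature, add cells, cast promptly and cure cold.
6. Wash once or twice at 4 °C, for ten minutes each, with about 3 mL of medium per 50 µL gel. Thicker pieces may need longer.
7. Supply fresh medium, then transfer to 37 °C.
8. Assess survival and spreading on days 0, 1 and 7. The first stain misses delayed death, while losing roughly a third by the next day can still end in recovery.

This approach rests on limited work with a single fibroblast line and chemistry, and the contribution of cold washing has not been isolated. Check that your cells tolerate cold, and run a room-temperature group alongside.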